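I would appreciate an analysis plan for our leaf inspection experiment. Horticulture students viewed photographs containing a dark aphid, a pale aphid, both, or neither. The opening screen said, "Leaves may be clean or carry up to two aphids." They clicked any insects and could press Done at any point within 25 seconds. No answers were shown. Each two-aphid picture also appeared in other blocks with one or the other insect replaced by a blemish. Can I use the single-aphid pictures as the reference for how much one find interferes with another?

Yes, go ahead and calculate each student's shortfall from that reference: P(dark aphid found alone) × P(pale aphid found alone) − P(both found on two-aphid leaves). The product predicts how often both would be found if the detections were independent. A positive difference is the usual measure of subsequent search misses.

The reference becomes suspect when people working without feedback are assured of at least one target. They then persist until their first find, which boosts single-target scores without helping them find both, and the difference swells. Your screen said that leaves could be clean, and Done was always available. That pressure was absent, so you need neither a correction nor a new session.

Complete the work in this order.

1. Link each two-aphid photograph to its two edited versions and take the three rates from these matched sets. Your editing already controls for background and insect position.

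2. Keep clean leaves out of the formula, since they offer nothing to hit. Summarise false clicks separately.

3. Average the individual shortfalls and give a confidence interval.

4. As a routine description of stopping, tabulate total inspection time for single-aphid hits and misses, assigning 25 seconds to timeouts. Broadly similar times are what you would expect from students willing to declare a leaf clean.

5. Quote the opening screen in your methods, state how many leaves were clean, and present single-aphid and two-aphid accuracy beside the overall effect. Anyone comparing your result with another can then see which component differs.

Read the result as the cost of searching for two aphids under these instructions and this time limit. Every instruction sets some expectation, and yours suits inspection work in which a leaf may well have no pests on it.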